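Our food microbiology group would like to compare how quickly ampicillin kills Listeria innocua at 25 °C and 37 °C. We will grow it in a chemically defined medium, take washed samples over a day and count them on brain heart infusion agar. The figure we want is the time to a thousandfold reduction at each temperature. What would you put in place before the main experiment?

Check your agar against most probable number (MPN) counts at both temperatures. After ampicillin in minimal glucose medium, one E. coli strain gives roughly 50 times fewer survivors on LB than in liquid, and the shortfall depends on the culture conditions. Whether Listeria shares this behaviour is an open question, but it would make killing look faster and could invent a temperature effect.

Split washed samples from before and after exposure. Plate one portion, and take the other through triplicate dilutions of 50 µL into 450 µL of antibiotic-free defined medium in 48-well plates. Keep evaporation low, try several hours plus about 28 doublings, and translate the growth pattern with an MPN table.

Clear up any mismatch in unexposed samples first. If exposed counts agree to within about fivefold, the precision of this assay, at both temperatures, keep your agar. Use extra wells for close calls. If MPN is about ten times higher or more at either temperature, repeat with new cultures and, once confirmed, measure both killing times by MPN.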